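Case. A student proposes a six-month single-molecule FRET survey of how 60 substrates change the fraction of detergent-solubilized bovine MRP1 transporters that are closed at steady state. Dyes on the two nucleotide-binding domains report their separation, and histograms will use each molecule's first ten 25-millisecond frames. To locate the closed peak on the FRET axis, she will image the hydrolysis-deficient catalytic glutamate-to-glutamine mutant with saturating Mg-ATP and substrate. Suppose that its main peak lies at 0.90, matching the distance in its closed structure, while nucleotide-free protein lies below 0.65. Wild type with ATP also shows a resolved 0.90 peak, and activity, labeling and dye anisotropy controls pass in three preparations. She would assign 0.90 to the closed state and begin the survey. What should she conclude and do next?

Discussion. Her assignment depends on 0.90 meaning the same thing in cycling wild type as in the trapped mutant, so it is worth asking how the two could differ.

The strongest possibility is that the mutant waits with intact ATP between tightly paired domains, while wild type spends most of its closed time after hydrolysis, in a looser arrangement. The mutant would then mark a position that working protein rarely occupies. But that predicts a missing or displaced wild-type peak, and she sees a resolved one at the same value. The two proteins might still hold different nucleotides there, but her question concerns domain closure, which does not depend on that distinction.

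Could the agreement come from the dyes? A fluorophore stuck against the protein might give high FRET without closure. However, the anisotropy and labeling controls pass, nucleotide-free protein lies below 0.65, and the value matches the structural distance. An artifact would have to reproduce both the ATP dependence and the expected separation. A permanently collapsed, damaged population fails for a similar reason, since it should also appear without nucleotide, and reproducible activity in three preparations counts further against it.

The remaining question is whether 250 milliseconds per molecule can represent steady state when a transport cycle may last much longer. It can, because many molecules caught at unrelated points in their cycles sample the occupancy even if none switches during observation. Using the same short window also limits bias from photobleaching. Switching much faster than a frame would blur the states together, which the resolved peak argues against. Very brief closures could be missed, but nothing here suggests that they account for much of the time.

None of these alternatives explains the observations as well as real closure does, and I am confident in her reading. She should assign 0.90 to the state with closed nucleotide-binding domains and begin the 60-substrate survey as proposed.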